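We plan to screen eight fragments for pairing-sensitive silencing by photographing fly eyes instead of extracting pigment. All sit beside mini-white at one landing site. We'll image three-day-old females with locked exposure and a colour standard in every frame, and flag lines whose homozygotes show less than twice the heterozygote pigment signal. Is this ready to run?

Lighting drift is the obvious concern, but your colour standard covers it. I'd look instead at the cutoff, which is decided before any data arrive. Whatever a preset value gets wrong is attributed to the thing under study. Memory researchers meet this when they specify how many spots in a picture attract remembered positions: too few, and the fitted spots land in the wrong places.

Your preset is two. If the true unsilenced increase is larger, real silencers will escape your flag.

In pigment extracts, mini-white alone can rise far beyond twofold in homozygotes, depending on the site. Photographs may compress that rise, so you need your camera's own baseline. Add the fragment-free reporter at the same site and image both zygosities alongside the test flies, checking that the darkest eyes remain within measurable range. Divide each test heterozygote/homozygote ratio by the control's, and flag scores clearly above 1.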